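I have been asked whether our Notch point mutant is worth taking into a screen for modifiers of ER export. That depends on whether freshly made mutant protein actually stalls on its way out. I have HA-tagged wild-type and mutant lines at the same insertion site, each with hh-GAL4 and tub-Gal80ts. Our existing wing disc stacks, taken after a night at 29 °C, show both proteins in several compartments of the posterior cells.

Normally I would induce overnight again, but that mixes old and new protein, obscuring any stall. Two hours at 29 °C can already label single, well-separated posterior cells, although I might expect a blank disc. Their Notch is still in perinuclear ER puncta, which gives me a starting line. I will fix some larvae then, search full-height stacks at high magnification, and confirm with Calnexin. The rest return to 18 °C for one, two or four hours. Mutant staying behind while wild type advances would justify the screen. Modest delays could escape me.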